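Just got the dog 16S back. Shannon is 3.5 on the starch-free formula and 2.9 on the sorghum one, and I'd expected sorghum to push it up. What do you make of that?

That direction is plausible. Shannon reflects evenness as well as richness, so if sorghum feeds a few carbohydrate fermenters particularly well, it can fall even as fermentation increases. Starch-free formulas also tend to be higher in protein, which can support a more even community in dogs. Neither value alone indicates a healthier gut.

I'd check these in order:

1. See what replaced the starch. A large dextrose load can cause diarrhea, probably by drawing water into the gut, and Shannon may rise with it. That doesn't always happen, so check stool scores and fecal dry matter by diet. If the formula caused diarrhea, report that as the likely source of the gap. You would need a tolerated control to judge sorghum's effect.
2. Plot the individual dogs, paired if this was a crossover. A gap of 0.6 is convincing if most dogs show it, but one or two with loose stools or recent antibiotics could drive it in a small group.
3. Separate richness from evenness. Similar ASV counts with lower Pielou's evenness suggest a bloom, so look at Prevotella, Megamonas, Streptococcus and Bifidobacterium.
4. Compare the formulas' protein, fat and total dietary fiber. Extruded sorghum starch is mostly digested before the colon, so the starch-free diet may actually deliver more varied substrate.
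5. Check read depth and batch. If depth differs, rarefy and recalculate. If the diets were processed separately, re-extract and sequence a few from each together.

If the difference holds and stools were normal on both diets, fecal pH, SCFA and ammonia will help explain it. Lower pH and ammonia with higher SCFA on sorghum would then support a shift toward carbohydrate fermentation, which may be the benefit you were expecting.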